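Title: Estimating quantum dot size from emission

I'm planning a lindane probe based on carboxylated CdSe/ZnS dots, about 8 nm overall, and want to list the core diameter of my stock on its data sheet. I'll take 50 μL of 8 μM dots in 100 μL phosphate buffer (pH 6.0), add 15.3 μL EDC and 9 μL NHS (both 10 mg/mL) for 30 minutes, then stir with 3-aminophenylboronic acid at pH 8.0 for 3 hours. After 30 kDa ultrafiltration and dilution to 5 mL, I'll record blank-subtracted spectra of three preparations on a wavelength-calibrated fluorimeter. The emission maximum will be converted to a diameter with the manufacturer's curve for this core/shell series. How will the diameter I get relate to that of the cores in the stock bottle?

The diameter you obtain should match that of the stock cores. The emission maximum is set mainly by confinement within the CdSe core, and a curve made for this core/shell series already allows for the red shift caused by the shell.

You are measuring after coupling, however, so could the chemistry have etched or damaged the dots? That would shift the emission to the blue and make the cores appear too small, or leave too little fluorescence to measure. It would require the reagents to get through the coating and ZnS shell, which generally takes strong acid, oxidants or prolonged intense illumination. EDC and NHS activate the outer carboxyl groups, which then form amides with the aminophenylboronic acid. A few hours of this at pH 6–8 will not dissolve the shell or rearrange the lattice.

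Coupling may cost some brightness or move the peak by a nanometre or two, but brightness does not enter the conversion, and such a shift corresponds to roughly 0.1 nm of diameter or less for green to orange dots. The 30 kDa membrane retains 8 nm particles without sorting them by size, and the final concentration, up to 80 nM, gives ample signal.

The straightforward reading holds. Your value will represent the stock cores within the accuracy of the manufacturer's curve, and you can list it as the mean core diameter estimated from emission, distinct from the 8 nm overall size.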